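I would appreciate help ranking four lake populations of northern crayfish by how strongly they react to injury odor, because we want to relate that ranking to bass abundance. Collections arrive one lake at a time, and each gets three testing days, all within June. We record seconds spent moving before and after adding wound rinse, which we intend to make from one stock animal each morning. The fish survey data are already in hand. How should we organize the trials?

Your ranking could mistake differences among donors for differences among lakes. Give every population the same stimulus by pooling filtered cut-site rinse from three donors of both sexes, 100 mL each, instead of killing twelve. Freeze single-day aliquots straight away at −20°C. They last roughly a month and tolerate dilution to one donor per 10 L, although tenfold dilution after thawing leaves more margin. Use 20 mL per 10 L tank within 3.5 hours. Frozen cue has not worked in every laboratory, so include water controls for each lake.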